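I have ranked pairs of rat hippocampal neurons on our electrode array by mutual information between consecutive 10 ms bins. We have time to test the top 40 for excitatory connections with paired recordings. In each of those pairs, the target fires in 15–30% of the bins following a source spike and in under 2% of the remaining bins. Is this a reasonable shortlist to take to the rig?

Go ahead and test those 40 pairs as ranked. Mutual information misleads when high scores come from spikes that predict silence, since such pairs are often unconnected and can crowd out real synapses. In that situation, you would remove negatively correlated pairs first. Your firing percentages already settle the matter, because every shortlisted target is much more likely to fire after its source does. All 40 correlations are positive, so filtering by sign would remove none. Shared input can also produce this pattern, and your paired recordings will establish which candidates are connected.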